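Anyone genotyping single nuclei from amplified RNA would naturally assume that a well-supported molecule with a valid cell barcode is real. Yet accepting them all can produce too many mutants, even in lineages that should have none, possibly through amplification and barcode artifacts.

Malaria geneticists may likewise assume that a gene they repeatedly fail to disrupt is essential. Technical failures also strike dispensable genes, however, and can dominate the tally when true essentials are scarce. Both groups need to know how often ordinary cases give a positive result.

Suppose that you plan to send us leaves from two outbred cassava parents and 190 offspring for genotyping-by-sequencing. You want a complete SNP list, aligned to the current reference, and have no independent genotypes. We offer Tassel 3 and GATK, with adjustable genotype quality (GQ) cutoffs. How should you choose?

A complete list admits anything that looks different, so errors on the uniform majority can swell it. Monomorphic sites are your normal nuclei or dispensable genes, and false heterozygotes turn them into apparent rare SNPs.

Tassel 3 at GQ ≥99 can deliver around thirty times more of these than GATK at GQ ≥20. Treat that ratio as provisional, but don't rely on shared segregating markers, which hide the gap. Request both full outputs. Separate monomorphic sites (heterozygosity below 0.2) and all-heterozygous sites (above 0.8), then divide the remaining, mappable sites at minor allele frequency 0.37. Count calls that break each class's expected inheritance, and compare those separate counts at matched yield.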